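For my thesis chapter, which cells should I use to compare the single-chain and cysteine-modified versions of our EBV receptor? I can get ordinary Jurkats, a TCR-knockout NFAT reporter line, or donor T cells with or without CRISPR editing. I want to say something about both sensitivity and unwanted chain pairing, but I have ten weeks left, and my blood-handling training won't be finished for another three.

Use the TCR-knockout NFAT reporter for the main comparison. You can start now, and it can address both questions. Check that it expresses CD8, and add CD8αβ if your receptor is class I restricted and needs it.

For sensitivity, transduce both versions and the unmodified receptor at similar levels, ideally below 30%, then sort. Titrate peptide from 10 µM to 1 pM on HLA-matched targets, reading luciferase at about six hours or GFP overnight. Report EC50, maximum response and surface expression from three independent runs.

For pairing, express each receptor chain or the single-chain construct without its partner, then add irrelevant α or β chains, ideally two or three of each. Rescue of surface CD3 and Vβ above the construct-alone control shows that they can mispair. If your single chain is Vα-linker-Vβ-Cβ, this overstates the problem, because a lone α has no other partner. Add a competing full-length β from another Vβ family and judge by how much of your own Vβ remains, since CD3 now rises regardless. Then add Cα and check that multimer binding holds up. Give the cysteine version competing chains too, for a fair comparison. Ordinary Jurkats are a useful supplement for testing competition, but offer only one endogenous TCR.

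Allow three weeks to build lines, four for assays and three for writing. Order the partner chains today, as cloning is the likeliest delay.

If the lines are working when your training finishes, confirm in unedited T cells from two or three donors, comparing multimer binding with receptor staining. I'd skip CRISPR unless a colleague has it running. Without donors you still have a sound chapter, provided you claim capacity to mispair rather than its frequency in primary cells.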